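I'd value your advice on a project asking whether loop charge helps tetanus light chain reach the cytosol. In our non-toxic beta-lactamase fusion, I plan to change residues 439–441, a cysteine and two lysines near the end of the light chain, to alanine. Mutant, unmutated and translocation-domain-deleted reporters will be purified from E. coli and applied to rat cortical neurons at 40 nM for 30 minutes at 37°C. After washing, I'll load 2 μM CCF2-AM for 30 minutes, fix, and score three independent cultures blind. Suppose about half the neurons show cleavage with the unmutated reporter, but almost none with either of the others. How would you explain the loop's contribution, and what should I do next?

You couldn't credit loop charge for that result, because the mutant also loses the interchain disulfide. Cys439 is the light chain's half of that bond, pairing with Cys467 in the heavy chain.

Could the reporter manage without it? If the loop is nicked, the disulfide is the only covalent link holding the cargo to its delivery machinery. An unnicked protein would stay together, but productive translocation normally depends on that bond staying intact until the cargo reaches the cytosol. So losing the cysteine alone could plausibly give almost no CCF2 cleavage, whatever the lysines do. Your deletion control shows that delivery needs the translocation domain, but it can't separate these explanations.

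I'd next keep Cys439 and change only the two lysines, with C439A alone alongside. Check the disulfide by running nicked protein on reducing and non-reducing gels, and confirm comparable folding, beta-lactamase activity and neuronal binding. If the lysine-only mutant passes those checks and still fails to deliver, you have evidence that the lysines matter, with charge a reasonable explanation.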